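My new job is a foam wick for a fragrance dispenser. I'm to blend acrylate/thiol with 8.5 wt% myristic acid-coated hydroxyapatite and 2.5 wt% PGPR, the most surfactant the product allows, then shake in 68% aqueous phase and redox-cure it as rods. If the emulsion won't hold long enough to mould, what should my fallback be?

More powder is tempting, but this recipe exposes particles to a second surface-active ingredient before they have settled on any droplets. That can undermine them, probably by altering how they are wetted. PGPR might thus be disabling my hydroxyapatite, and I'd wrongly decide I had too little. Raising it towards 12% risks closed pores. So does putting this little PGPR into the completed emulsion, and a sealed rod won't wick.

My fallback will be a different sequence. I'll disperse the particles without surfactant, and cut the PGPR 1:1 by mass with thiol taken from the recipe. Two water portions go in with 25-second bursts of shaking, then the PGPR, then the last portion. I won't resort to the centrifugal mixer, which may not emulsify this at all.

Since success varies from lab to lab, I'll compare first, intermediate and last addition at one dose, checking fractured rods for windows by electron microscopy.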